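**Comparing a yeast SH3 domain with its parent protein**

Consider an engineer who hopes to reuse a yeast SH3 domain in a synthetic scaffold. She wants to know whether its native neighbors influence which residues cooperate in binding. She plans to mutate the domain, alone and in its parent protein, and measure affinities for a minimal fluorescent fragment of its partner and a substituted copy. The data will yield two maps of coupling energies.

A coupling map describes a protein together with its ligand. Isolated and multidomain PSD-95 PDZ3 have couplings of largely opposite sign with a short dansylated peptide, but natively extending that peptide weakens the couplings and narrows the contrast. It is not established whether the new residues or the more distant dye are responsible. An SH3 domain need not behave alike, but a single minimal probe would leave such dependence unseen.

The engineer should therefore prepare a second peptide, lengthened with the partner's own flanking residues, and select a substitution measurable in both. She then runs the same cycles in both constructs at both lengths, which doubles the work. Each coupling is the double mutant's change in binding free energy minus the sum of the two single changes. For each peptide, she subtracts isolated from parent-protein couplings, propagates the errors and replicates several full cycles.

This comparison tests ligand dependence without revealing which map is physiological. She should treat differences confined to one peptide as particular to it, and ascribe persistent ones to the neighbors for the ligands examined.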